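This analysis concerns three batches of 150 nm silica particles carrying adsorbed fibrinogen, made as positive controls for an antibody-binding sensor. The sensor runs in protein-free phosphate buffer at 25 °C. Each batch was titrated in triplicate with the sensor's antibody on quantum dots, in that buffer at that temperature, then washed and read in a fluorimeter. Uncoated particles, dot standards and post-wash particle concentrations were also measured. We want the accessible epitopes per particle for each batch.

These readings arise when antibodies carry quantum dots onto the epitopes they can reach. As probe concentration rises, those sites fill, so the plateau reflects accessibility in the labelling medium.

Such a count can mislead when particles are labelled in buffer but used in concentrated serum or plasma. There, labelling can fall to roughly 5–20% of the buffer signal, probably because loosely associated proteins screen the surface. Our sensor runs in the same protein-free buffer used for labelling, so that screening layer is absent. The ordinary buffer count is the relevant one, and we will calculate it as follows.

1. We will fit fluorescence against concentration for the dot standards, confirming that they come from the probe's batch and that all samples lie within the linear range.
2. We will convert each reading to dots per millilitre and divide by its post-wash particle concentration, which accounts for particles lost during washing.
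3. At each probe concentration, we will subtract the dots per uncoated particle to estimate specific binding, B.
4. We will fit each replicate to B = Bmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is the half-saturating concentration and h is the Hill slope.
5. We will inspect the residuals and check that the highest concentrations reach a plateau. If binding is still rising, we will extend the titration before quoting a count.
6. After confirming that the conjugate carries about one antibody per dot, we will take Bmax as the approximate number of accessible epitopes per particle.
7. We will report each batch's mean, standard deviation and individual replicate values.

The results will be batch averages for this antibody under the sensor's operating conditions, and we will use them directly, without any correction for the medium.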